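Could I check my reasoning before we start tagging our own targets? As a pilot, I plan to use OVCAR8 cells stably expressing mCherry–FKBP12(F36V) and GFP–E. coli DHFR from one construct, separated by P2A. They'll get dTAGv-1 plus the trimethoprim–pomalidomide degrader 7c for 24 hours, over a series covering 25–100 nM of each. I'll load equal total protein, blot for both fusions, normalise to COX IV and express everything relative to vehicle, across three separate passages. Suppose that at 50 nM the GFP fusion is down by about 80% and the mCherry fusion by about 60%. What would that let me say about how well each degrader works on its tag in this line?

I'd start with what separates a treated lane from vehicle. Both degraders are present, so could either be lowering the other's target? dTAGv-1 binds the engineered cavity in FKBP12(F36V) and recruits VHL, while 7c binds bacterial DHFR through trimethoprim and recruits cereblon. Cross-degradation would need appreciable binding to an unrelated pocket at 50 nM, which seems very unlikely. They also use different ligases, so I wouldn't expect much competition. Any uncleaved P2A product would carry both tags and respond to either drug, but it should be a minor species running at roughly twice the size, so I can leave it out of the quantification.

Next I wonder whether synthesis really cancels against vehicle. Both fusions come from one transcript, so reduced expression of the construct would lower both, and a long-lived protein like COX IV might not reveal it. But explaining a 60% loss of a normally stable fluorescent protein within a day would take a near shutdown of its production. That is implausible for these compounds at this dose.

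What doesn't cancel between the two fusions is their own turnover. The fraction remaining depends on induced degradation relative to basal loss, and on how readily each fusion is ubiquitinated and unfolded. Modest differences there could account for 20% versus 40% remaining, which matters for ranking the degraders but not for deciding whether they work.

So I'd conclude that both systems work together in OVCAR8, with 7c removing about 80% of its fusion and dTAGv-1 about 60% of its fusion at 50 nM each after 24 hours. That supports going on to tag your targets. I wouldn't call 7c intrinsically better, or treat these numbers as maximal degradation, and I'd retitrate for each new fusion. Single-drug wells would formally confirm independent control, and I'd expect each to lower only its own target.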